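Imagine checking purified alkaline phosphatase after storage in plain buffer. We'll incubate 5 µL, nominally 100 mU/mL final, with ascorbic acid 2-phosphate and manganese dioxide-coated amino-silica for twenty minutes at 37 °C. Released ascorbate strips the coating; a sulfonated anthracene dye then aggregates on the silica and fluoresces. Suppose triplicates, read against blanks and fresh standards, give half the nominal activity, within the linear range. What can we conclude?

We can conclude that the stored preparation has about half its nominal activity, equivalent to roughly 50 mU/mL in the assay. Active enzyme releases ascorbate, ascorbate uncovers the positively charged silica, and the exposed surface gathers the dye. Within the linear range, half the blank-corrected signal therefore means half the activity. The fresh standards go through the same chemistry, so they account for the condition of the substrate, particles and dye that day.

We might ask whether other proteins could switch on the fluorescence by binding the dye or disturbing the coating. That would require an appreciable amount of extra protein, and we have only a trace of purified enzyme in plain buffer, much as in the standards. Such an effect would also raise the reading, so it could not explain a shortfall.

Provided the preparation began at its nominal value, it has lost about half its activity during storage. We should use twice the volume when we need the original number of units, or replace it with fresh stock.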